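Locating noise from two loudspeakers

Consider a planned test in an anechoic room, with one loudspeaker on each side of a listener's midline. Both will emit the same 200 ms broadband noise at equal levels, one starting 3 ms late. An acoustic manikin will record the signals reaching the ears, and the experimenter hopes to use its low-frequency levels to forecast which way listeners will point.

Interference can make either ear louder, depending on the band. Over headphones, with interaural time differences (ITDs) of ±0.25 ms, listeners report the lag at a 0.25 ms delay but mostly the lead at about 0.5–8 ms, even when one band disagrees. Loudspeakers change the cues, so this pattern needs checking there.

Inspect level differences across the full spectrum, and estimate the overlap's direction from ITDs weighted toward rising within-band envelopes. Provisionally predict the earlier loudspeaker. Then measure one loudspeaker's ITD magnitude, T, and pilot identical and independent noises at delays of T, 2T and 3 ms.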